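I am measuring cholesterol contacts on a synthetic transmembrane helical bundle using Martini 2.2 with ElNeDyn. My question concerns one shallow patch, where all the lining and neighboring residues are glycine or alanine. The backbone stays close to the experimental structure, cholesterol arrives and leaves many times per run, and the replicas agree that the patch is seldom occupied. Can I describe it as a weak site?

Yes, report it as weak in this model. Low occupancy can mislead when a bulky side chain in or beside a site swings from the core into the membrane, changing the surface while the elastic network keeps the backbone steady. Your patch and its surroundings contain only glycine and alanine, which have no separate side-chain beads in Martini 2.2, so nothing there can flip or needs an extra restraint. Average the equilibrated portions of your runs, give the uncertainty across replicas, and state your contact cutoff and cholesterol concentration.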